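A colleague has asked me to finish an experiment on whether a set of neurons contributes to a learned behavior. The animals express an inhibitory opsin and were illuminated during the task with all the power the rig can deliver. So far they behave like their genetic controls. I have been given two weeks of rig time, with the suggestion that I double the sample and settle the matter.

What would doubling buy me? I would get a tighter estimate at one dose and learn nothing about the others. I'm tempted to think that if the brightest light does nothing, weaker light must do nothing too, but behavior need not scale that way. A phenotype can show up under gentle illumination and be gone at maximum. Membrane biophysics, circuit feedback or responses to the light itself might explain this, though neither the cause nor the frequency is established.

The two weeks are better spent on 1, 5, 20 and 100 percent power, with genetic controls beside the experimental animals at all four. I'll hold timing constant, measure irradiance at the animal and watch for impaired movement. Each dose gets a difference from its own controls and a confidence interval, adjusted for multiple comparisons. The genotype-by-dose interaction will test whether those differences vary.

A dim-light effect that repeats in a new cohort would support a contribution under those conditions. I'll call the neurons dispensable only if every effect is negligible and I have confirmed inhibition.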